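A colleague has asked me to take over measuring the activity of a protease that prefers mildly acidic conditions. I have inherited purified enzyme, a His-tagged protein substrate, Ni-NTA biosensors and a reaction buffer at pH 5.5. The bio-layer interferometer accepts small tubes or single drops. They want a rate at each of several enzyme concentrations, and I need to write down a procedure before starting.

These traces arise because the instrument follows the thickness of the protein layer on the tip. When the protease cuts, the untagged portion leaves and the signal falls. Intact substrate letting go of the nickel produces the same fall, and acid encourages it. If I did everything in 250 µL tubes to avoid evaporation, I would count a loss of roughly 2 to 3% per minute as activity. In a 4 µL drop, that net loss essentially stops. Rebinding in the small volume is the likely reason, though it has not been tested directly.

I will therefore finish washing and do the digestion in drops, using one buffer throughout and shaking at 2200 rpm.

1. I record 30 seconds of baseline in a tube.
2. I load to saturation from a drop, trying 14 µM substrate for 60 seconds.
3. I clear excess protein with 60 seconds in a tube, moving on even though the trace is still sinking.
4. I wash for 30 seconds in a new drop. After the transfer shift, I expect a horizontal line.
5. I replace this drop with 4 µL of protease.
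6. I fit from about 2 to 10 seconds, adjusting to stay linear, and report −Δsignal/Δtime in nm/s after subtracting any drop blank rate.

The tube decline does not belong in that correction. I will keep loading equal, identify the range where rate scales with enzyme, and leave out blocking proteins the enzyme might digest. Leftover signal is expected from the tagged fragment. Km and kcat will need a different assay.

The support for this comes from short runs in one high-salt buffer, so I will test buffer alone and inactive enzyme over my full measurement time, keeping drops below about five minutes. Lower pH or chelators could defeat it, and persistently falling blanks would mean changing the capture chemistry.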